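How much of a specimen must survive for you to measure it? Take the tiny membrane vesicles in blood, counted by an assay that recognises two surface proteins together. Attack them with the detergent Tween-20 and the reading can climb. Probably they break into pieces that each still qualify as a vesicle to the assay.

Or soak a pigmented rat eye in formalin for ninety minutes before measuring a drug in it. The cells are dead, yet for the few drugs checked, most remains. We don't know why. These cases needn't share a mechanism, but in each, damage to the whole is a poor guide to loss of signal.

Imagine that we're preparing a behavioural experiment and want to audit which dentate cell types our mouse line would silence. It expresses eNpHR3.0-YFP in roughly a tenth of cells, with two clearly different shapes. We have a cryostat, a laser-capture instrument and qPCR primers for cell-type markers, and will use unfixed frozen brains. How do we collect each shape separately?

Our insults are freezing, drying and solvents, and our signal, like the vesicle's, sits on a membrane protein. If we gave it up for dead and brought in a nuclear label, both shapes would become dots, and the audit would fail.

Happily, multipass fusions such as this one and ChR2-YFP go on showing somata and dendrites. Soluble reporters fade within minutes of air-drying, apparently by escaping from damaged cells. Had you wanted only somata from a tdTomato or EGFP mouse, I'd have you pilot fresh embedding, with sections frozen until rapid dehydration, before changing lines.

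Here, let the silencing construct guide the laser. Cut at 10–12 µm, dry for five minutes, and run through graded ethanol and a minute of xylene. Sort at 40×, collect 100–300 somata of each shape, and lyse each batch within about an hour.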